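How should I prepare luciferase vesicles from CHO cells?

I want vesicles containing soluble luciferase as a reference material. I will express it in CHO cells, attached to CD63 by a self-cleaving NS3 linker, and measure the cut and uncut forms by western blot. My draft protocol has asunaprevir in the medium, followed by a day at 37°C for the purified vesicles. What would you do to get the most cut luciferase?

Your two bands arise because NS3 cuts some fusion molecules and leaves others anchored. With Cre in suspension 293 cells, production under asunaprevir leaves nearly all cargo tethered, whereas drug-free vesicles yield cleaved cargo plus some fusion. Warming either kind for up to 72 hours releases no appreciable extra.

That is not established for luciferase or CHO cells, so make small batches with and without drug. Blot equal amounts of each before and after warming. Omit both drug and warming unless one of those treatments gives more cleaved luciferase than the drug-free, unwarmed sample.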